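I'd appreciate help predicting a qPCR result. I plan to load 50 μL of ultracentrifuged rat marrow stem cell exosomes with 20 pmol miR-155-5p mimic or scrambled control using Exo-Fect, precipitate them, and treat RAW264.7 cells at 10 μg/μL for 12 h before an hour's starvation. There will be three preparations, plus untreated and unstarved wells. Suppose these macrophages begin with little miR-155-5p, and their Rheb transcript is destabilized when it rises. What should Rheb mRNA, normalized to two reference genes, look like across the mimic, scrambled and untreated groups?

I start with the amount of miR-155-5p each group will see. The macrophages have little, so even modest delivery should be a large rise, and 12 hours is enough for a mimic to enter silencing complexes and lower a susceptible transcript. Since Rheb is destabilized here, qPCR should detect the effect. Leftover Exo-Fect complexes might do some of the delivery, which would limit claims about exosomes but push Rheb in the same direction.

Could the stem cells' own miR-155-5p blur the comparison? It would have to be abundant enough to repress Rheb almost fully before any mimic was added. A particular native microRNA usually averages well below one copy per vesicle, whereas 20 pmol is about 10¹³ molecules. Even with poor loading, the mimic should dominate. The scrambled group also receives the same native cargo, so at most I'd expect a small dip relative to untreated cells.

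I do pause at 10 μg/μL. If that is the final protein concentration, it means 10 mg/mL, which a 50 μL preparation could hardly supply to a normal well. I suspect it is the stock concentration or means 10 μg/mL, so I'd confirm it before dosing. A truly enormous dose could stress or activate the macrophages and induce their own miR-155.

At a tolerated dose, I expect Rheb mRNA to be lowest with the mimic, with scrambled and untreated cells close together. Setting equally starved untreated cells to 1, my rough estimate is 0.4 to 0.7 for mimic and near 1 for scrambled. The hour of starvation is shared and unlikely to erase that difference, and the unstarved wells will show any baseline shift. Mimic versus scrambled is the comparison that establishes the sequence-specific effect.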